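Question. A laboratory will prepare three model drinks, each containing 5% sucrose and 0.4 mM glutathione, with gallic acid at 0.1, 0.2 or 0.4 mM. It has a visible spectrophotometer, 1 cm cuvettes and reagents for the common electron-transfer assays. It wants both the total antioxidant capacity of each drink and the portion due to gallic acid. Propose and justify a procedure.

Model answer. Asking for a total and a portion presumes that the parts add up. When several substances react with one reagent, the products of one reaction can feed another, and the combined response may bear little relation to the separate ones.

These drinks pair a phenol with a thiol, and how each assay handles that pairing has to be known from measurement. In FRAP, the thiol hardly responds alone, yet a twofold excess roughly doubles gallic acid's signal. Both capacity and phenolic share would be overstated, with the worst relative error likely in the phenol-poor drink. Quinone addition and redox cycling are possible explanations, but allowing one or two extra electrons per thiol generally undercorrects. ABTS can err by a third in either direction.

The total should therefore come from CUPRAC, which is additive to about 5%. Add 2 mL of diluted drink to 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Wait 30 minutes and read at 450 nm.

For the gallic acid portion, repeat on an aliquot first treated with five moles of mercury(II) acetate per mole of glutathione, or 2 µmol per mL of undiluted drink. Mercury is highly toxic, so these tubes go to hazardous waste. Accept the result if mercury does not shift the blank and a masked standard mixture agrees with gallic acid alone to about 10%.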